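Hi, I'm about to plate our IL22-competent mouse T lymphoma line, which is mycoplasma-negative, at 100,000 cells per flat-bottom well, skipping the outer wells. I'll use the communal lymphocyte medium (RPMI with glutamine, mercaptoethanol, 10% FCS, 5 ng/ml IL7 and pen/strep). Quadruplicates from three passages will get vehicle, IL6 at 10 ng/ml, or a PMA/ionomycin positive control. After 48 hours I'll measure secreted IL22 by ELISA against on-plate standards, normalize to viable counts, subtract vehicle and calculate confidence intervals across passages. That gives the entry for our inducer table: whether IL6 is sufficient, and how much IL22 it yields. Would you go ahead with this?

Three passages with quadruplicate wells give you a reasonable design, and calculating intervals across passages avoids treating wells as independent experiments. Skipping the outer wells limits evaporation, mycoplasma is excluded, and PMA/ionomycin will show whether the cells can secrete IL22. Viable counts will help account for growth differences over 48 hours.

What allows a comparison with vehicle to show that a cytokine is sufficient? It works when the base medium keeps cells alive without supplying another cytokine signal that the response might require. Your communal medium contains 5 ng/ml IL7, a biologically active dose. You would therefore be comparing IL6 plus IL7 against IL7 alone.

Could that matter for IL22? IL6 acts largely through STAT3, while IL7 activates STAT5 and PI3K signaling and can support cytokine production in lymphocytes. Your lymphoma may not respond to IL7, but nothing stated establishes that, and cooperation is a credible risk in a T cell line.

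Would subtracting vehicle deal with it? That removes whatever IL7 induces by itself, but leaves any interaction. If neither cytokine works alone and the pair works well, you would see a clean baseline, a strong response and possibly tight intervals, then wrongly enter IL6 as sufficient. Even partial cooperation would inflate the yield attributed to it. Normalizing to viable counts cannot correct a change in secretion per cell.

Can the IL7 simply be omitted? Most established T lymphoma lines grow without it, and its presence in a shared recipe probably reflects other users' primary cells. Your planned counts and positive control would reveal whether this line suffers. Serum remains a background ingredient, but that is ordinarily understood in an inducer table, whereas an added recombinant cytokine is not.

I would go ahead after one change: wash the cells and run all three treatments in the same medium made without IL7. Use those results for the IL6 entry.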